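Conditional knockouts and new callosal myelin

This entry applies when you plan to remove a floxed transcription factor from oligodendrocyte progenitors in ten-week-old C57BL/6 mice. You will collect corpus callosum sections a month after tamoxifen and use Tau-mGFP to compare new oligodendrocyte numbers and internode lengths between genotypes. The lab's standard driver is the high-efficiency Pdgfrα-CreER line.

1. Trace with the separate, less efficient Pdgfrα-CreERT2 line. Our standard driver, reportedly progenitor-specific with Rosa26-YFP, labels too widely with Tau-mGFP for cells to be counted. The cause is unknown.
2. Pilot before breeding cohorts, because success with one reporter does not guarantee another. Require resolvable cells and nearly blank vehicle controls.
3. Measure deletion independently of GFP, since only some progenitors lose the gene.
4. Because partial deletion can hide a phenotype, confirm new oligodendrocyte numbers by EdU and CC1 labeling, using the efficient driver without Tau-mGFP.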